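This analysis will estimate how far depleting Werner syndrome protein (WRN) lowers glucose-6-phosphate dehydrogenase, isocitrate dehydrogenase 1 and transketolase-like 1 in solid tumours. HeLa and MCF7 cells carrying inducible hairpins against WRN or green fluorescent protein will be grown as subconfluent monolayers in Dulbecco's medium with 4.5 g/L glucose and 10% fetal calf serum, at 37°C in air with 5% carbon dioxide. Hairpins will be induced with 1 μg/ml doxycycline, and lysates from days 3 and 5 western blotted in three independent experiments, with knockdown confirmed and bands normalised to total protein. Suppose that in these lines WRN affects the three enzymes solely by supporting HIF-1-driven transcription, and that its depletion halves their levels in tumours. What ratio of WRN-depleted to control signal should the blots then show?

The cultures will be grown in air, whereas solid tumours contain hypoxic regions. In well-oxygenated, subconfluent monolayers, HIF-1α is hydroxylated, recognised by the von Hippel–Lindau protein and degraded within minutes. Since WRN is assumed to affect these enzymes solely through HIF-1, its depletion will have very little transcription to remove, and enzyme levels will be set by other regulators in both groups.

The blots should therefore show a ratio close to 1 for all three enzymes on both days, rather than the 0.5 found in tumours. Residual HIF-1 activity could give a small dip, but is unlikely to approach the tumour effect. Confirmed knockdown and careful normalisation cannot compensate for a largely inactive pathway, so a flat result will not be read as evidence against an effect in tumours.

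We will add parallel cultures at about 1% oxygen for the final 48 hours or so, lyse them quickly, and confirm HIF-1α accumulation and induction of a target such as carbonic anhydrase IX. Estimating the size of the effect in tumours will require inducing the hairpins in xenografts.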